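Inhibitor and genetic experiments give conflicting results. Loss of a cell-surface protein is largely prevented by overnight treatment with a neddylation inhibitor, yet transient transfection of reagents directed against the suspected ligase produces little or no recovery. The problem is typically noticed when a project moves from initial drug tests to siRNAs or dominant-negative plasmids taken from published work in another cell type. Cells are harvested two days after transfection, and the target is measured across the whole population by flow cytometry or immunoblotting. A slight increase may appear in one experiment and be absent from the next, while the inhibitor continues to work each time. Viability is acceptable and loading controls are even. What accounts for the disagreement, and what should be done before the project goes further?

The likeliest explanation is that the genetic reagents are not inactivating the ligase in enough cells. The inhibitor reaches every cell, whereas a transfection protocol borrowed from another cell type may reach only a minority, whose recovery disappears into the population average. Small differences in efficiency then produce an effect that comes and goes.

Delivery should be measured first. Repeat the dominant-negative experiment with a linked fluorescent marker, or a GFP plasmid at about a tenth of the total DNA, and compare surface staining in marker-positive cells with equally bright empty-vector controls. Rescue confined to that gate settles the matter. For siRNA, try 10 to 30 nM, measure knockdown at 48 and 72 hours, and aim for at least 80% depletion. In both cases, confirm that a known substrate is stabilized, since a little residual ligase can be sufficient. If delivery is poor, move to electroporation or lentiviral transduction followed by sorting or selection.

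If the known substrate responds but the target does not, consider redundancy, the wrong ligase or a false negative. Paralogues such as βTrCP1 and βTrCP2 often have to be depleted together. Neddylation inhibition also disables cullin-RING ligases broadly, so it does not identify any one of them. A panel of dominant-negative cullins, analyzed with the same gating, can narrow the search. F-box-deleted βTrCP can rescue one βTrCP-dependent target yet miss another, although how often this happens, and whether other F-box proteins behave similarly, is unknown.

The drug effect could also be indirect, because overnight treatment causes DNA re-replication and alters transcription. Test a short exposure, such as 0.3 to 1 µM MLN4924 for two to six hours, while following the loss of existing protein, and measure target mRNA alongside. Rapid stabilization supports a role in turnover, whereas recovery only after overnight treatment, especially with increased mRNA, suggests a secondary effect.

The candidate should be neither accepted nor discarded until its inactivation has been demonstrated in the cells being measured. Before discarding βTrCP, knock out both paralogues. If that protects the target, add each back separately, since they may not be interchangeable.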